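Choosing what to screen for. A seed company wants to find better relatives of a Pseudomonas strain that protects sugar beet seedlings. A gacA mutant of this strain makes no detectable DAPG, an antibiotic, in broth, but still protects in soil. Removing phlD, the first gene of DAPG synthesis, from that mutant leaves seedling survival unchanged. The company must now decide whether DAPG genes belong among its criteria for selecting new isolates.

Most people would strike DAPG from the criteria. However, the double mutant retains PhlABC, which can make DAPG from phloroglucinol supplied by its surroundings, and losing gacA need not silence those enzymes.

Before deciding, delete phlA in frame in the gacA background and compare all three strains in soil. Also culture each with and without a noninhibitory dose of phloroglucinol, measuring DAPG and inhibition. If only the phlA deletion weakens protection and prevents rescue by feeding, DAPG probably contributes through outside precursor, and its genes belong in the screen.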